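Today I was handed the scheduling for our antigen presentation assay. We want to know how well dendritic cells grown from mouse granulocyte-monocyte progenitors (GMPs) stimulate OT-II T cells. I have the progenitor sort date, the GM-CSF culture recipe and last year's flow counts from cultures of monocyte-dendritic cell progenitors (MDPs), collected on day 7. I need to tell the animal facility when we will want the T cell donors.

I can't borrow last year's date. MDP-derived dendritic cells peak by about day 7, but GMP-derived ones peak after the second week, so even a short extension would leave me few stimulators. I'll plan a three-week culture, with half the GM-CSF medium changed every three to four days, and provisionally request mice for days 16–21. I expect mostly CD32b-positive dendritic cells by then. With only one laboratory behind this timing, I'll first count donor CD11c+ MHC II-high cells on days 7, 14, 17 and 21 before confirming the booking.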